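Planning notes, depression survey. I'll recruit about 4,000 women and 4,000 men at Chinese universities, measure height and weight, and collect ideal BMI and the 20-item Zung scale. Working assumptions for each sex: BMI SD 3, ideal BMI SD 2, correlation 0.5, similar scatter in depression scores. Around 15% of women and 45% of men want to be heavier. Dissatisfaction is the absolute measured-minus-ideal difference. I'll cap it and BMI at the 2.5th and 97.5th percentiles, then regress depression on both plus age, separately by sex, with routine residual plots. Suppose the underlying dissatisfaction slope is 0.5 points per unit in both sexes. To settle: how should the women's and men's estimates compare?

Let's imagine we find a false sex difference despite tidy residual plots, and ask what could have produced it.

Our first suspect is collinearity, since dissatisfaction is calculated from BMI. The signed gap has variance 9 + 4 − 6 = 7, so its SD is about 2.65. Assuming rough normality, the proportions wanting to be heavier put its mean near 2.7 in women and 0.3 in men. Taking absolute values gives SDs of roughly 2.1 and 1.6, and correlations with BMI of roughly 0.65 and 0.12. The women's variance inflation factor is therefore only about 1.75, far from instability.

Does that still cost the women precision? What counts is the spread in dissatisfaction left after adjusting for BMI, and we get about 1.6 in both sexes. The women's wider starting spread offsets their greater overlap with BMI. If we assume a residual Zung SD of around 8, each slope has a standard error near 0.08.

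Next we consider a curved effect of BMI itself. Men's dissatisfaction is more V-shaped against BMI, so it would absorb more of any U-shaped effect, and residual plots might not show this. However, an independent one-point rise in depression at two SDs either side of mean BMI would separate the slopes by only about 0.05. We would need pronounced curvature, which nothing here suggests, and a BMI spline would check it.

Finally, capping shortens the predictor's tail while leaving depression scores untouched. That can steepen the slopes, but probably by only several percent, and in the same direction for both sexes.

We should therefore expect both estimates to be near 0.5, perhaps slightly above, with nearly equal precision. Each 95% interval will be roughly ±0.16, and chance differences of up to about 0.2 between the sexes would be unremarkable. The plan can stand.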